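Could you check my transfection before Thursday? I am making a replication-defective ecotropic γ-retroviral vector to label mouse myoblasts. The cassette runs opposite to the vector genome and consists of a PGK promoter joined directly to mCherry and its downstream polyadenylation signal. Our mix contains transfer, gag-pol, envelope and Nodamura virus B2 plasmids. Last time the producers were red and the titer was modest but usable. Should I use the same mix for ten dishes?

Yes, keep the mix, including B2. Your inverted promoter makes RNA complementary to the vector genome. The two form double-stranded RNA, which depresses titer, and B2 recovers part of that loss.

B2 can become a liability when a construct already prevents this pairing. Such constructs carry a removable intron just after the inverted promoter, with a polyadenylation signal that cuts the opposing transcript short. Your promoter is joined directly to mCherry, so the transcript runs through the whole reporter, as your red producers confirm. B2 still has a job to do.

Scale all four plasmids with culture area, keeping their ratios, and harvest as before. Titer a dilution series on mouse cells and choose a well with fewer than 20% red cells. Multiply the positive fraction by the number of cells seeded, then divide by the milliliters of supernatant added. This gives transducing units per mL, from which you can set the dose for your myoblasts.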